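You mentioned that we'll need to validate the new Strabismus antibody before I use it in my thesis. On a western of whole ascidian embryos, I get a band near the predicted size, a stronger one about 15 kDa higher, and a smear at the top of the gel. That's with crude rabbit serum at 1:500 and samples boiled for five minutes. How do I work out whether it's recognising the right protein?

The best test is to see which bands weaken after Strabismus knockdown. Either could be real, since Strabismus is phosphorylated. I'd work in this order:

1. Replace boiling with 30 minutes at 37°C in sample buffer, as the smear is probably aggregated membrane protein.
2. Compare immune and pre-immune serum at 1:2,000. Shared bands are probably background.
3. Run morphants beside stage-matched controls, late enough for maternal protein to decline. Include embryos expressing tagged Strabismus as a positive control.
4. Treat lysate with lambda phosphatase to see whether the upper band collapses into the lower.

If it remains ambiguous, affinity-purify against the antigen. Antigen competition alone won't prove specificity. For immunostaining, also show that the membrane signal disappears in morphants.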